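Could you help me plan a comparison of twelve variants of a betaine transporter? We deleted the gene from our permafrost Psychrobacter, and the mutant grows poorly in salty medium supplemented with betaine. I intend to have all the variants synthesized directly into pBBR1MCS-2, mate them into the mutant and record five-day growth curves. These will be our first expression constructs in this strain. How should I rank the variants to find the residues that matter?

Hold the synthesis order until you have a backbone that your mutant maintains. Although sold on its broad host range, pBBR1MCS-2 can fail to replicate in Psychrobacter, which could leave you with twelve constructs and nothing to rank. Findings are inconsistent across labs, and it has served for complementation in at least one strain, so check yours directly.

Obtain a mobilizable shuttle with a native Psychrobacter replicon, such as pPS-BR. Alternatively, add a native plasmid's replication gene, with its promoter and origin, to your present vector. Mate the empty shuttle into the deletion strain, including plain pBBR1MCS-2 in parallel if you would still like to use it. Purify transconjugants and confirm that they yield intact plasmid.

Next, grow them for five days without antibiotic and determine what fraction of colonies remains resistant. This matters for your ranking, because plasmid loss could make a functional transporter look weak.

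Then order the variants in the backbone that passed. Rank their growth rates in salt using independent transconjugants, with the wild-type gene and empty vector as references on every plate.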